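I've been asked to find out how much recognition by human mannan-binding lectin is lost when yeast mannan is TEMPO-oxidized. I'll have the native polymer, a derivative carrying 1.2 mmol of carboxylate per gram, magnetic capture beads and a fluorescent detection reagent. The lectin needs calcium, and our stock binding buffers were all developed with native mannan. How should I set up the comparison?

I have two chemically different candidates, and any recipe I borrow was tuned on just one of them. A shared condition can sit comfortably inside one material's working range and at the edge of another's, so that the mismatch gets recorded as inferiority. Membrane recording has a similar trap: an oil pretreatment that seals pure lipid can leave a lipid-polymer blend leaky, possibly through residual oil, and the polymer takes the blame.

My newcomer is the charged mannan, so I risk charging the oxidation with a loss that partly belongs to the buffer. Which ingredient matters is something I have to look up. For this lectin, the usual 5 mM calcium understates binding to oxidized mannan, even though calcium vastly outnumbers the carboxylates. Levels of 30 mM and above restore some of the signal, by an unsettled mechanism, while native mannan's stays put.

I'll therefore titrate both polymers at 5, 30 and 100 mM CaCl₂, holding each level through capture, washing and detection. For each, I'll divide the oxidized concentration by the native concentration giving the same unsaturated, blank-corrected signal. I'll report the whole series and make the main comparison where that ratio first levels off.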